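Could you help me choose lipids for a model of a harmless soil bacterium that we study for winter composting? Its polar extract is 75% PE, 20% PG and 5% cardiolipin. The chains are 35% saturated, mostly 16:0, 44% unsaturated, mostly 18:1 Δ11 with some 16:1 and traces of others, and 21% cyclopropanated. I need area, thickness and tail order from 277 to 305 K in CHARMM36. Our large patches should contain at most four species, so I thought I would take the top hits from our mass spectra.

Fix the saturated fraction at 35% before choosing any species by abundance. If your top hits each pair palmitoyl with a kinked chain, they will give 50%, and the model could partly gel at temperatures where the extract stays fluid.

1. Confirm that your three chain classes include every minor peak. For each trial mixture, calculate a class's share as Σxᵢnᵢ/ΣxᵢNᵢ. Here xᵢ is mole fraction, nᵢ counts that lipid's chains in the class, and Nᵢ is two, or four for cardiolipin.

2. Make every unsaturated chain oleoyl, 18:1 cis-Δ9. Your native Δ11 chain alone can pack too well even at the right saturation, because the shorter and rarer chains are gone. Shifting the kink toward the middle makes up for them. Likewise, use cy17:0 cis-9,10 for the cyclopropanated class.

3. Fit headgroups and chains together. Try 63% POPE, 12% DOPE, 20% PG with two cy17:0 chains, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. Per 100 lipids, that gives 73 saturated, 92 unsaturated and 45 cyclopropanated chains out of 210, matching your analysis.

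4. Build a modest full-composition patch as a reference. Run both mixtures at 277, 285, 295 and 305 K, with microsecond replicates at the lowest temperature.

5. Plot area, thickness and the fraction of trans tail dihedrals against temperature, comparing slopes as well as values. A bend at the cold end signals ordering, and a trans percentage in the mid-sixties suggests partial gel. A couple of hundredths of a nanometre of extra cold thickness may remain.

Please do that comparison before production. The approach rests on limited E. coli simulations, findings from other labs vary, and experimental thicknesses may be too imprecise to choose between models.

Use the reduced mixture only for structure. Permeability, compressibility and sorting around proteins call for the full composition. Revalidate if you change force field, since the oleoyl swap makes the area too large in Martini 3.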